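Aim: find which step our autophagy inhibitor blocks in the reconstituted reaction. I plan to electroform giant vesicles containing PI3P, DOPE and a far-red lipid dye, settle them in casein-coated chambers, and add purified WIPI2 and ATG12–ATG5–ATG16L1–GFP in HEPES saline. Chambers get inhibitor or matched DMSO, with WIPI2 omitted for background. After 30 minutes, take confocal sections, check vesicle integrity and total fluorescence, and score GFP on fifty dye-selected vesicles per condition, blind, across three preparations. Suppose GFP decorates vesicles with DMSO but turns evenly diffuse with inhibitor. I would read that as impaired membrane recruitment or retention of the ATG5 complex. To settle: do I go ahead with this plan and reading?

Loss of a GFP rim could have a few explanations besides weaker binding. The compound might quench GFP, but that should lower total fluorescence, which you are checking. It might disrupt vesicles, but the integrity check covers that, and selecting vesicles by the far-red dye prevents you from overlooking those without GFP. Gross precipitation of the complex would tend to give puncta or lost signal, which would not fit an evenly diffuse field.

It also matters whether the starting signal represents the intended route. ATG16L1 has some membrane affinity of its own, particularly on DOPE-containing bilayers, but omitting WIPI2 measures that contribution. Casein might bind some of a hydrophobic inhibitor, although this would mainly complicate a negative result and would not explain a clear loss of decoration. Matched DMSO accounts for solvent effects.

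The absence of ATG7, ATG3, LC3 and ATP is appropriate, because WIPI2 can recruit the complex to PI3P membranes without lipidation. Leaving them out means the effect cannot be secondary to blocked downstream chemistry, although it leaves additional effects on those steps untested.

The remaining risk is claiming too precise a mechanism. Diffuse GFP could result from WIPI2 failing to bind the membrane, ATG16L1 failing to bind WIPI2, or faster dissociation after binding. A single endpoint cannot separate these, but your wording covers all of them and names no molecular target. Distinguishing them would be a subsequent question.

I would go ahead with the plan and reading as they stand. With intact vesicles, preserved total fluorescence and a DMSO rim above the WIPI2-free background, I would be fairly confident that the inhibitor impairs membrane recruitment or retention of the ATG5 complex in this system, with little risk that an imaging artefact explains it.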